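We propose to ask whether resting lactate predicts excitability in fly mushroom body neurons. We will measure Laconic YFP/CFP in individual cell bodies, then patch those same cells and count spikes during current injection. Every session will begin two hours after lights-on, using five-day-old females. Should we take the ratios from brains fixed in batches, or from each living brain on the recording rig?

Daily metabolic rhythms are the obvious concern, but your constant starting time deals with them.

The proposal resembles those in which preservation is dismissed too quickly. A signal can outlast a lethal treatment if it rests on some durable feature. Laconic does retain relative resting differences between genotypes after 30 to 45 minutes in ice-cold 4% paraformaldehyde, possibly because its conformation is preserved. For that kind of comparison, live imaging is unnecessary.

Your ratios might survive too, but that cannot change the choice. Each cell must fire after its ratio has been measured, and fixed cells cannot fire. Take the second option. Image the living cell, calculate its background-corrected YFP/CFP, and then patch it. Pair each spike count with that cell's ratio, remembering that a higher ratio means less lactate.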